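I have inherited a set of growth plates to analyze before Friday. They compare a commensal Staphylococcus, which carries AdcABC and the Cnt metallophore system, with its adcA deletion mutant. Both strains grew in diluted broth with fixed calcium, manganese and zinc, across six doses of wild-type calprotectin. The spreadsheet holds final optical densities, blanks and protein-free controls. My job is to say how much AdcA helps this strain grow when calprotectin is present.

Could the reagent exaggerate the need for AdcA? That can happen with the zinc-only variant, which leaves manganese and iron free. Those metals appear to hinder zinc uptake through the metallophore, producing an adcA defect that native protein would not cause. But these plates received wild-type protein, with both sites intact, so that concern does not apply. I can compare the strains as usual. I will subtract blanks, calculate each strain's R as density with protein divided by density without, and report 1 − R(mutant)/R(parent) at every dose.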